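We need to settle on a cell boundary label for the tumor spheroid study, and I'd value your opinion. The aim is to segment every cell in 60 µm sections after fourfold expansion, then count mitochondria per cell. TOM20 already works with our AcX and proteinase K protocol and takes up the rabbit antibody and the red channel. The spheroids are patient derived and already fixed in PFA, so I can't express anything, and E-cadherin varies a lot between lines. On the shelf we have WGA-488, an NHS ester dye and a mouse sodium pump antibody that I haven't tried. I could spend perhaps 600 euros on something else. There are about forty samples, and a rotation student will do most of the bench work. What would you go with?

I'd go with the sodium pump antibody, subject to a small pilot. It outlines the lateral membranes of most epithelial tumor cells, usually with less internal signal than your other options, and should survive your protocol as TOM20 does. WGA-488 may largely wash out, since it has few lysines for AcX to anchor. That varies between labs, so judge it after expansion.

Try the antibody at 1:100 and 1:500 on three dissimilar lines, including one low in E-cadherin. Incubate with TOM20 for one to two days at 4°C in 0.1% Triton, then with secondaries overnight, before AcX. Buy a cross-adsorbed anti-mouse in CF633 or ATTO 647N, since Alexa 647 survives gelation poorly. That leaves green free to test WGA in the same sections, with DAPI added after digestion.

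- If the pump gives closed outlines through the full depth, use it alone to keep the student's protocol simple.
- If it leaves gaps, particularly at apical surfaces, add biotinylated WGA at 5 to 10 µg/mL before permeabilizing. Follow with acrylamide-modified streptavidin before AcX to hold the pattern in the gel, and a green biotin dye after digestion. WGA also labels Golgi and matrix. Include a control without it, since mitochondria contain biotin.
- If both disappoint, spend the remaining money on a better validated mouse pump antibody. The NHS ester is a last resort because it fills the cytoplasm too.

Judge the pilot by running Cellpose and checking about 50 cells per line by hand. Exclude cells cut by the section faces, and record mitochondrial volume as well as number, because touching mitochondria merge. Check that your objective can reach through 240 µm.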